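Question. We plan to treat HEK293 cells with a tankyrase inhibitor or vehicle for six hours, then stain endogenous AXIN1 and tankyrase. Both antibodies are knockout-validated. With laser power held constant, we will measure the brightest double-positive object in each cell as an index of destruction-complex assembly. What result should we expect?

Model answer. Nonspecific staining is the usual fear, but the knockout validation answers it. More troubling is the choice of the brightest object in a virally transformed line. Where a leftover viral product concentrates host proteins, its deposit can outshine their normal assemblies and become the thing measured.

Here that product is adenoviral E1B-55k. Without any overexpression of AXIN1, APC, DVL2 or tankyrase, it can pack them into a perinuclear aggregate, usually single and 1–4 µm wide. Tankyrase inhibition brightens AXIN1 and tankyrase there. Expect the index to rise, then, without showing that more working complexes have formed. Whether the aggregates degrade β-catenin is unknown.

Not every lab sees prominent bodies, and location cannot identify them, so check by co-staining E1B-55k. Fill its outline in three dimensions and exclude that volume before thresholding dimmer foci. Report aggregates, other foci and diffuse signal separately for at least 100 cells per treatment. Repeat the drug comparison after E1B-55k knockdown and in a line that never carried it.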